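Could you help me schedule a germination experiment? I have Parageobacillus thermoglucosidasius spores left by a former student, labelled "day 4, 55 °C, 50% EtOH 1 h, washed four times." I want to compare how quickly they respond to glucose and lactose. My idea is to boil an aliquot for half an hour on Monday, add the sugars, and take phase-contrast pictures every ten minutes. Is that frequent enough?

Leave out Monday's boiling. According to that label, your spores have already been activated by ethanol. Boiling them now would probably flatten both curves to around 5% or lower, and the four washes offer no protection.

First, put an unheated aliquot at 55 °C in buffer with and without 100 mM glucose. Count 100–150 spores at the start and after four hours, treating both grey and dark spores as germinated.

Meanwhile, make three fresh four-day crops at 55 °C, since this effect has been examined in too few strains to assume yours matches. Wash them in water and quarter each. Keep an untreated control, an ethanol portion (50%, one hour, 25 °C, then four water washes), a heated portion (100 °C, 30 minutes, then ice), and a portion given ethanol before heat. Run the same endpoint assay, regarding anything below about 5% as unquantifiable.

Adopt whichever single treatment responds better and use it for both sugars. Only then is it worth choosing an imaging interval. Lactose may well give the weaker response.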